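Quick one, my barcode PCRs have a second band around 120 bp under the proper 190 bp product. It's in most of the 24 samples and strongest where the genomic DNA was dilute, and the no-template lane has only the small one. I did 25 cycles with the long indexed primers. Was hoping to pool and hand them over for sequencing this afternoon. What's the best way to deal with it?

That's almost certainly primer dimer, given that it appears without template and is worst where DNA was scarce. It carries both adapters and clusters efficiently, so remove it, but you can still submit today.

Pool the samples according to the intensity of the 190 bp band, since total DNA readings include the dimer. Keep half of each reaction as a backup. Concentrate the pool on a column, run it on 2.5 to 3% agarose until the bands are well apart, and cut out the upper one under blue light. Use several lanes, as overloading drags dimer into the product. Dissolve the slice at room temperature to 37 °C, purify it and elute in about 20 µL.

If the dimer is faint, AMPure beads at about 1.0x, done twice, are quicker, though you'll lose some product. The facility may also offer Pippin size selection.

Quantify by Qubit and check a TapeStation or Bioanalyzer trace, aiming for under about 1% dimer. Repeat the cleanup if there's an obvious peak.

Redo any samples with barely any 190 bp product, because cleanup can't restore barcodes that were never sampled. Use about 200 ng of genomic DNA per 50 µL, a hot-start polymerase and half the primer, and stay at 25 cycles.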